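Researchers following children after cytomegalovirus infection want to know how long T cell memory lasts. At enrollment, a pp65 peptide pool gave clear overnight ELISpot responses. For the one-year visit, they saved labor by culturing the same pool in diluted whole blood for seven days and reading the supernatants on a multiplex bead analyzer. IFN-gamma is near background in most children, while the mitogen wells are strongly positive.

**Has memory faded?**

These data cannot tell. Peptides that work overnight can fail in week-long whole blood, probably through degradation, whichever instrument reads the supernatant. Mitogen cannot reveal that failure.

**What should change?**

Use low-endotoxin recombinant pp65 at 5 µg/mL for long blood cultures. Keep the peptides for repeating the ELISpot, which allows comparison with enrollment.

**How can they check the explanation?**

Evidence is limited and mixed, so they should test both formats, overnight and at seven days, in seropositive and seronegative donors. Peptide responses appearing only overnight suggest an artifact.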